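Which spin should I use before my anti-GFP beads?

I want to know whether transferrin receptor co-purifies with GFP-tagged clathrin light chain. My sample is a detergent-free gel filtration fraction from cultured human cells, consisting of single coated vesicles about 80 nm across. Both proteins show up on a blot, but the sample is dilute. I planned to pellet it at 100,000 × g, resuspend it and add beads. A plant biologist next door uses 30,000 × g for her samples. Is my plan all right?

Switching hastily to her speed would understate your receptor recovery by leaving many vesicles in the supernatant. The 30,000 × g pellet matters in infected leaf extracts, where effectors co-purify mainly from that fraction, probably because plant clathrin stays on larger endosomal compartments. Your fraction consists of small, single vesicles, so there are no large carriers for a slower spin to recover. Go ahead and pellet at 100,000 × g, resuspend gently without detergent, and capture on anti-GFP beads alongside your usual negative control.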